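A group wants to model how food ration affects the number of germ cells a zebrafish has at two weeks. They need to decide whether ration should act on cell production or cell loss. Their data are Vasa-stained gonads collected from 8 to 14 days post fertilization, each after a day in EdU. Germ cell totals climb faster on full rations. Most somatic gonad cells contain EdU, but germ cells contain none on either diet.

Begin with the balance: change in number = cells added by division − cells lost. Rising totals require division.

An EdU signal requires both DNA replication and sufficient incorporation of the analog in that particular cell. Zero signal in a growing population therefore means that labeling failed. Somatic labeling establishes incorporation only in somatic cells. Poor germ cell incorporation is an unproven explanation, and laboratories report mixed results, so check labeling against counts in each setup.

It follows that production needs a marker the cell makes itself, such as phospho-histone H3 (pHH3). Because metaphase and anaphase are brief, those figures alone yield few positives. Amplifying pHH3 with tyramide and accepting nucleus-wide signal also captures prophase, and can mark around half of wild-type germ cells at day 10.

For each whole, stage-matched gonad, compute:

Index = 100 × cells positive for both pHH3 and Vasa / all Vasa-positive cells.

Amplification might include G2 cells, so this index cannot become a rate constant. Fit net growth from the totals, then use the index and TUNEL staining to judge whether ration affects production, loss or both.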